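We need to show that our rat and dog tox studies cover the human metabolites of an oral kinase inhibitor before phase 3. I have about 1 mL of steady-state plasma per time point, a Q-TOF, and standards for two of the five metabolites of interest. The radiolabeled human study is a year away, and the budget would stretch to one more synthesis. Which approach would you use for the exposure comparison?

I would use the mixed-matrix method on your Q-TOF. It gives animal-to-human exposure ratios for all five metabolites without standards, because each is compared with itself in identical matrix.

- Make time-weighted (Hamilton) AUC pools over 24 hours at steady state, using the highest intended clinical dose and the animal NOAEL doses, with animal sexes separate. A few hundred microliters per pool is enough.
- Mix 50 µL of each animal pool with 50 µL of blank human plasma, and each human pool likewise with blank animal plasma.
- Precipitate with three to four volumes of acetonitrile containing internal standard, and run triplicate preparations in one batch.
- Compare peak area ratios, confirming identity by retention time and MS/MS. Separate isomers and check linearity by dilution, using your two standards as a cross-check.

ICH M3(R2) generally accepts animal exposure of at least half the human level in one species, unless the metabolite makes up most of human exposure. A measured ratio above about 2 is comfortable, while anything near or below 1 deserves a qualified assay with a standard.

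Save the synthesis for the worst-covered metabolite. If several are borderline, biosynthesized material quantified by NMR can supply calibrants.

Check stability if the tox samples are old, and bank spare plasma, since the radiolabeled study must still establish which metabolites exceed 10% of total exposure.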